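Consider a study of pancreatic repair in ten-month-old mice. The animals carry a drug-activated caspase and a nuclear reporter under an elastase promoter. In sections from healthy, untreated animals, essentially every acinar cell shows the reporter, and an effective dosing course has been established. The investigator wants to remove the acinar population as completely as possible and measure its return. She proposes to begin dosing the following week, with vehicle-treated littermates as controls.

The proposed start is appropriate. Treatment age becomes a concern when an organ is still in rapid developmental growth. In the zebrafish pancreas during the first week of life, for example, a strong reporter signal coexists with vigorous proliferation. Immature cells probably activate the transgene only after the drug has been removed, and their expansion can conceal regeneration from progenitors. In such animals, ablation should be deferred until proliferation declines.

These mice are ten months old. Pancreatic development ended long ago, acinar turnover is slow, and there is no wave of immature cells about to begin expression. Comparing earlier and later starting ages would consume animals without improving the ablation.

The investigator should therefore give the established course as planned. Once dead cells have cleared, she should count surviving reporter-positive nuclei, confirm the loss with an independent acinar marker, and divide the remaining acinar volume by that of the littermate controls. Later samples will then describe recovery from that baseline. Any survivors should prompt the ordinary checks of drug delivery and transgene expression.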